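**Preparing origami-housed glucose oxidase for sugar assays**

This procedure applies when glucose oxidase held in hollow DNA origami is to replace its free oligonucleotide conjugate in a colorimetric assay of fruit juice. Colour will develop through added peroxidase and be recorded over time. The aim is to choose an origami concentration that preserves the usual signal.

The customary swap is mole for mole by DNA absorbance, but that counts structures regardless of their activity. With horseradish peroxidase as cargo, origami can be much slower or much faster than free enzyme, and results depend on the lab. For glucose oxidase, measure the relationship before committing material.

1. Load and purify origami without capture strands alongside the real sample. Appreciable activity in this control reveals unbound enzyme, so repurify if you find it.
2. Mix free conjugate with unused captureless origami, so that the reference also contains DNA.
3. Plate both beside loaded origami at 0.1, 1, 10 and 40 times the reference concentration, because the difference could go either way.
4. Keep glucose, dye, pH, salts and solvent as in the juice assay, since rates depend on them. Supply excess peroxidase so that the oxidase limits the rate.
5. Using blank-subtracted initial rates in the proportional range, divide activity per mole of origami by activity per mole of conjugate. This ratio includes both loading and catalytic speed.
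6. Divide the usual conjugate concentration by the ratio, verify the colour at the normal reading time, and scale up with an allowance for losses and repeats.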